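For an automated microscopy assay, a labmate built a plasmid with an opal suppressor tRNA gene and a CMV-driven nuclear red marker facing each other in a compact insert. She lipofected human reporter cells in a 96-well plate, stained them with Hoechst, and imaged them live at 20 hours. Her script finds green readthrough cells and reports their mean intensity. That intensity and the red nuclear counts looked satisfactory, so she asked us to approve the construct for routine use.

Approval should wait until she counts the cells that never turned green. Strong Pol II transcription on a plasmid can leave severalfold fewer cells with detectable activity from its Pol III tRNA gene, sometimes fewer than one in fifty. The cells that still respond can be normally bright, and the marker can look healthy. Both of her quality checks could therefore pass a badly impaired construct. Pointing the genes toward each other offers no protection, and a tandem version is unlikely to do better.

First, she should segment every live cell using the Hoechst channel and report the percentage that are green, keeping intensity as a separate measurement.

Next, she should plate a comparison of her construct, a tRNA plasmid free of Pol II cassettes, and that plasmid co-transfected with the marker. Copy numbers must match, with promoterless filler equalizing mass. Marker-only wells set the green threshold, and an inactive-CMV version controls for size. She should image at 12 and 20 hours, since the gap can widen. If separate plasmids preserve the responding fraction, she should adopt them.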